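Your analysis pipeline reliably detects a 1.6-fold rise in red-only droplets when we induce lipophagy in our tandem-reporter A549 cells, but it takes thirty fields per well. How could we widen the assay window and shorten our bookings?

I'd first lower the baseline, since red-only droplets accumulate before induction. Use low-expressing cells, or induce the reporter briefly if you can, and keep controls subconfluent in fresh complete medium. Load with 200 µM oleate overnight, wash it out, then compare 8, 16 and 24 hours of induction.

Score the red-only fraction of droplet area per cell, which removes much of the variation from loading. Include 100 nM bafilomycin A1 for the last few hours to estimate the floor, and image live, because fixation can restore green fluorescence.

Strong induction may narrow the window, as lipid-laden lysosomes can lose acidity and expel cargo. Check once with far-red LAMP1, and if enclosed droplets stay green, score enclosure instead. Increased surface LAMP1 and medium triglyceride suggest export, so try imaging earlier.

For shorter bookings straight away, subsample your existing data at 5, 10 and 15 fields to see where well-to-well variation levels off. If your pipeline still resolves droplets at 40x, each field covers about 2.5 times the area of one at 63x.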